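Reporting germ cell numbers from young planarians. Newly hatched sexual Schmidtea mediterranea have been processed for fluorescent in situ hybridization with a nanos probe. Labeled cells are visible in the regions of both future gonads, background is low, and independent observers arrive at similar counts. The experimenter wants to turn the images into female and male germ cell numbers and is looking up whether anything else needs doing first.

The standard practice is to call every nanos-positive cell a germ cell, but this takes in a probably somatic population beside the brain. These cells lack piwi-1 and make up around six in ten of the anteroventral count, raising female numbers about 2.5-fold. Their signal is authentic, so low background and observer agreement offer no protection. Male numbers are sound.

To fix this, repeat the labeling with nanos, piwi-1 and DAPI. Score each region separately, skip the eyes, and include a cell only if both transcripts encircle its nucleus in an individual confocal section. Trust a missing piwi-1 signal only when equally deep neoblasts and nearly all dorsolateral nanos-positive cells are labeled. Avoid replacing the pair with klf4l, which detects little more than half of the female population.

If only the old counts can be used, scale them by each region's double-positive fraction from age-matched animals. As a last resort, estimate with 0.4 anteroventrally and 1.0 dorsolaterally. Those values have had little independent checking and should not be used beyond one-day-old sexual S. mediterranea.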